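Low dispersion makes sample-permuting GSEA report false enrichment

In simulated two-group RNA-seq counts with dispersions of 0.01 or less, sample-permuting gene set enrichment analysis (GSEA) with its default signal-to-noise gene score calls many sets significant even though changed genes are scattered at random. Preranked GSEA on the same counts avoids these false calls. They occur with ample replicates and 10–40% of genes changed, dwindle as dispersion rises, and are rare or absent at 0.3. Choosing sample permutation simply because you have enough replicates therefore risks sending you after pathways with no real excess of changed genes.

Low dispersion causes this false enrichment, and it also makes the signal-to-noise scores of changed genes grow with read count. One unproven possibility is that a few high-count genes dominate a set's score. Alternatively, changed genes may score so highly, whatever their counts, that an ordinary share of them makes a set significant.

Estimate your dispersions, for example with edgeR. Medians are typically below 0.005 for technical replicates, about 0.02–0.13 for cell-line cultures, and about 0.15–0.3 for unrelated individuals. Scores depend clearly on count in technical replicates and moderately in some cell lines. Apart from very low counts, this dependence is absent in unrelated individuals and in at least one higher-dispersion cell-line comparison. False enrichment in real data, including cell lines, is unproven, but a flat plot of score against count does not guarantee safety.

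At dispersions of 0.01 or less, default to unweighted preranked GSEA, which uses only gene ranks and permutes genes. Permuting genes is likely to produce false calls of its own when genes within a set are correlated, so its overall advantage in real data is unproven, as is its power to find true enrichment here. Confirm key sets with a correlation-aware test such as camera. At dispersions near 0.3, keep sample permutation if you have enough replicates to permute.

For dispersions in between, which include typical cell-line cultures, check before trusting sample permutation. Run your usual sample-permuting analysis on your own data with about 100 random gene sets, matched in size to your real ones, and repeat with a few fresh draws. If almost none reach FDR < 0.05, keep sample permutation. If many do, switch to unweighted preranked GSEA and confirm key sets with a correlation-aware test.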